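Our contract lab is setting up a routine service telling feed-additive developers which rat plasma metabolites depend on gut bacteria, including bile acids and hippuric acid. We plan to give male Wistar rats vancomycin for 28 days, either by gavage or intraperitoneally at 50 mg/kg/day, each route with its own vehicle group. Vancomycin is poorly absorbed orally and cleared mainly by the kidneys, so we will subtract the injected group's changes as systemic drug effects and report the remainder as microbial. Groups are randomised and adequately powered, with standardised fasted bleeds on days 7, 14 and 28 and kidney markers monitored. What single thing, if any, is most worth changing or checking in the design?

Let's start with what the subtraction assumes. The injected rats must experience the drug's systemic effects while keeping their gut bacteria intact. Randomisation, vehicle groups and standardised bleeds deal with handling and feeding, and the kidney markers should flag injury that could raise hippurate by reducing its excretion. None of these tells us whether the injected drug reaches the gut.

Poor absorption describes movement out of the lumen, and mainly renal clearance still leaves room for some drug to enter it through bile. How much would matter? A 300 g rat receives 15 mg a day. If just 1% reached roughly 10 to 15 g of gut contents, we would have around 10 µg/g, while susceptible Gram-positive bacteria are inhibited at about 1 µg/ml. That percentage is a guess, and binding would reduce the free concentration, but we clearly have no comfortable margin over 28 days. The susceptible organisms include clostridia that make secondary bile acids and help generate hippurate precursors.

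If both routes suppress those bacteria, deoxycholate and hippurate could fall in both groups. We would subtract one fall from the other and tell clients that microbial metabolites are independent of the microbiota. More animals would only make that error more precise.

Could we keep the subtraction if the injected rats' bacteria proved unchanged? We would still have mismatched exposures. Gavaged rats absorb very little vancomycin, so we would be removing systemic effects that they largely never experienced, and potentially creating false microbial signals. The same poor absorption means that the oral group needs little correction in the first place.

The subtraction therefore risks both erasing real effects and introducing false ones, and it is the thing we should change. We should report gavage against its own vehicle, describing the results as responses to vancomycin-induced microbiota disruption. If we retain the injected arm as supporting evidence, we should compare faecal community profiles across all four groups at baseline and each bleed before calling any of its changes systemic.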